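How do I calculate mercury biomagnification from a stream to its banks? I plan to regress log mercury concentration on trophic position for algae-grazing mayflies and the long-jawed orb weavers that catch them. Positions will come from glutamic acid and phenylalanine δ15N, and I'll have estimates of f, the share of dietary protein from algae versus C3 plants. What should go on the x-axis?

A quick regression would probably exaggerate any mercury increase per level by placing the spiders too close to their prey. These spiders appear to widen the glutamic acid minus phenylalanine difference, D, far less than the assumed 7.6‰.

With β = 3.4f − 8.4(1 − f), keep TP = 1 + (D − β)/7.64 for mayflies. For spiders, use TP = 2 + (D − β − 1.89)/7.64, where 1.89‰ is a working estimate of their own step. That moves them about 0.75 to the right. Fit your slope to those positions.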